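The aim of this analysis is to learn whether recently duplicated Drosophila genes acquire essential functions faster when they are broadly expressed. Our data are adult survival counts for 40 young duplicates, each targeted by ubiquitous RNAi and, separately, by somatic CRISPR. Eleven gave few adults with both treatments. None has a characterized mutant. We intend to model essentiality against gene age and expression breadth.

Calling double hits essential is customary, but separate artifacts can both kill flies, so our model might merely predict reagent toxicity. Before fitting it, we will make two sequenced germline null alleles per hit and compare trans-heterozygote counts with Mendelian expectations at the same temperature, including immobile adults. Only genes whose nulls die will be coded essential, and untested hits will remain unconfirmed. Where nulls are healthy, we will rerun each reagent in null and wild-type backgrounds. Persistent lethality indicates an artifact, whereas genetic compensation predicts that nulls are protected.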